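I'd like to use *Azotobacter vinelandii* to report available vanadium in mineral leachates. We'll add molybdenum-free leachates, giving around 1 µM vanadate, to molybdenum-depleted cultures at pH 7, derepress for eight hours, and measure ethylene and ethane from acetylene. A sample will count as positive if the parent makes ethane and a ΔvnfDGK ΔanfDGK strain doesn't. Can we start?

Your scoring rule depends on a response vanishing when its usual source is removed. Cells with another means of producing it will keep responding. Activated immune cells given galactose instead of glucose do this: they respire more, so their energy sensor never registers the missing glucose.

Your mutant's fallback is probably NifDK, normally the molybdenum nitrogenase protein. It becomes abundant and plausibly takes up vanadium cofactor, whose biosynthesis genes are intact. You could therefore reject the very leachates that contain vanadium.

Change the rule first. In molybdenum-depleted medium with 1 µM vanadate, this strain can give roughly its parent's ethylene and the same 0.6% ethane, so ethane isn't specific to alternative nitrogenase proteins. Drop the requirement for a silent mutant, and use cell-free leachate blanks for background. Without vanadium, the parent can still make ethane through its iron-only nitrogenase and the mutant's behaviour is untested, so pilot both strains with no added vanadium and with 1 µM vanadate. Inject 500 µL onto Porapak N at 60°C for ethane, and score leachates only if those standards separate clearly.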